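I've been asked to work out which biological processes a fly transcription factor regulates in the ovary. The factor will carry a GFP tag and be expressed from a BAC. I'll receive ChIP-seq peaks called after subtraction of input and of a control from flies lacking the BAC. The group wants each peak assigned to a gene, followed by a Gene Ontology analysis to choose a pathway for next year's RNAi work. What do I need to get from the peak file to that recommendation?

My enrichment test will be only as good as its gene list, so I should first look at where the BAC came from. With BAC-expressed Atf3 in adult male flies, about a quarter of calls land in the clone's source interval despite both subtractions. If that happens here, a family of related genes next door could hand me a convincing but misleading pathway.

I'll get the clone's full coordinates and count the calls inside. An even spread predicts N × L/G, for N total peaks, clone length L and mappable genome size G. Since real sites cluster, I'll also count equally long windows on either side.

If the interval stands out against both, its peaks come out before I assign any genes. Individual peaks can return with further support, such as a motif learned from the outside peaks, provided random peak-sized windows inside seldom match it. Any peak that decides the pathway needs ChIP-qPCR in transgene-free ovaries, using a native antibody or endogenous tag.

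With no excess, I'll flag the interval and use every peak. Otherwise, I'll run enrichment on the filtered list and report what I dropped and restored.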